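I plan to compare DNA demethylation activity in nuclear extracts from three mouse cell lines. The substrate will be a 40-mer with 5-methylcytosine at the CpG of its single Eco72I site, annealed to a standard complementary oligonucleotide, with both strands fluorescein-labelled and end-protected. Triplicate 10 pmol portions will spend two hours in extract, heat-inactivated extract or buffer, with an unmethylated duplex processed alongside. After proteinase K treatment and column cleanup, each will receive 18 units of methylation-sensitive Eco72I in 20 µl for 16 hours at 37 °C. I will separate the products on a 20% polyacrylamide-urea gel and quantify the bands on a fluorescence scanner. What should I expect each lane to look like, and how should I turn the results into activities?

Ideally, my unmethylated duplex will run as short fragments, the buffer and heat-inactivated samples will stay at 40 nucleotides, and active extracts will shift some signal into the fragments. With one end label per strand, I should see two product bands, or one if they comigrate.

But cutting only reports demethylation if the starting duplex resists the enzyme, and my complementary strand is unmethylated. The site is therefore hemimethylated. I cannot assume that sensitivity to full CpG methylation means protection by a single methyl group, especially with 18 units for 16 hours. I am unsure how much Eco72I would get through, but the risk is that every lane shows products, including buffer. It might also nick just the unmethylated strand, and with fluorescein on both, that could resemble substantial demethylation. My controls would expose this background, but only after I had spent the extracts on an assay with little range left.

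Extract nucleases could also shorten the DNA and would disappear on heating, although end protection limits exonucleases and random cleavage should give a smear distinguishable from restriction fragments. Proteins shielding the site worry me less after proteinase K and cleanup, and the unmethylated duplex checks digestion.

Before using any extract, I will order the methylated complement and run an Eco72I time course on unmethylated, hemimethylated and fully methylated duplexes. I will then use the fully methylated substrate with the shortest digest that leaves it intact and completely cuts the unmethylated control. The hemimethylated result will tell me whether losing one methyl group registers or both must go. For each lane, I will divide product signal by product plus intact signal, subtract the heat-inactivated fraction, and divide by the difference between the unmethylated and heat-inactivated fractions. Multiplying by 10 pmol and dividing by two hours and the protein mass gives apparent activity, which approximates a rate only at low conversion.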